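Rabeprazole-type probes are supposed to identify which protein in a complex has a reactive zinc site. I read today that the probe attaches through an exchangeable bond, so free thiols can pull it onto a partner protein, which then looks like the target. Capping those thiols first largely prevents this. My general note is that a tag able to change hands can't identify its original owner.

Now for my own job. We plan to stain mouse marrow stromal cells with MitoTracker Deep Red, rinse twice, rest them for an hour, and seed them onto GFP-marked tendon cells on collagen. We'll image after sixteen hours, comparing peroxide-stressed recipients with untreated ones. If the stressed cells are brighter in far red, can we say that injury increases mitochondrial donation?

I too am assuming that a tag stays where I put it, and if it moves I'll credit the wrong owner. Donor mitochondria are my true target, and the tendon cells' mitochondria are the innocent partner. I suspect that an hour leaves plenty of dye still to come out, inflating both groups. Stress can also change dye uptake, so even the difference wouldn't establish greater donation.

The chemistry isn't the same, and I have no capping step. What I need is to give the donors about a day to shed loose dye. I'll stain the previous morning at 100 nM for 20 minutes, rinse with PBS, wash five times, and keep them attached in dye-free medium for 24 hours, then wash twice at harvest.

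That interval comes from human brain vascular cells, so I'll compare 1, 6, 16 and 24 hours, holding donors in 0.4 µm inserts above both recipient groups for the full assay. I'll adopt a rest that leaves both groups at background while donor mitochondria stay bright.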